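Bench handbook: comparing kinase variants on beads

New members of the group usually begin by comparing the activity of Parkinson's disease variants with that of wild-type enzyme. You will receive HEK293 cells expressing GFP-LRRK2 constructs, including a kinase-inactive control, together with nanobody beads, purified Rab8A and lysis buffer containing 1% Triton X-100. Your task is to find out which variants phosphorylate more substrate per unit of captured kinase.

The usual approach is to immunoprecipitate from Triton, and its flaw appears with LRRK1, which is recovered normally but loses activity. That enzyme stays closer to recombinant activity in 0.3% CHAPS or 1% digitonin, although these extract about half as much Rab7A for cellular blots. Your constructs encode LRRK2, for which Triton is routine, so use the supplied buffer.

1. Lyse on ice with fresh protease and phosphatase inhibitors to limit degradation and dephosphorylation.
2. Centrifuge for 10 minutes at 17,000 × g and 4 °C, because debris contaminates beads.
3. Incubate equal amounts of lysate with beads for two hours in the cold, so that captures are comparable.
4. Wash in high salt, normal salt and finally kinase buffer to remove contaminants and equilibrate the enzyme.
5. Add Rab8A, ATP and magnesium at 30 °C, stopping within the linear range so that signal reflects rate.
6. Blot and calculate (phospho-Rab8A / total Rab8A) / LRRK2 signal to correct for recovery.
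7. Subtract the kinase-inactive value to remove background, then report each variant relative to wild type.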